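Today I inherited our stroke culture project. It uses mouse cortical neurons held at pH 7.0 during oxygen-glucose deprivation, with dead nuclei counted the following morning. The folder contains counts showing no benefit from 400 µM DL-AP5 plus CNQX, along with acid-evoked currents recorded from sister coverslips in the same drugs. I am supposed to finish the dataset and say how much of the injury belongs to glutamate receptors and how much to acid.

I cannot divide up the injury yet, because the treatment touches both routes. L-AP5, half of that racemate, enhances the acid-sensing channel ASIC1a near pH 7.0. Glutamate, aspartate, NMDA and AMPA do too. The stored currents may be inflated, and the counts show only that this mixture failed to protect.

First, I will switch all blocker solutions to 50 µM D-AP5 and 10 µM NBQX, adding 10 µM LY341495 if I need metabotropic receptors silenced. CGS19755 would confuse matters, since it also prevents glutamate from potentiating ASIC1a. I will adjust pH last, to within 0.02 units across conditions, as a tenth of a unit can mimic the whole effect.

Second, I need an ASIC control in the injury assay. My core groups will be vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs together. Knockout cultures could replace the inhibitor. If D-AP5 helps only once ASIC1a is out of action, that points to a hidden NMDA receptor contribution. The full cocktail gets the same pairing.

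Third, I will collect medium when deprivation ends and measure glutamate. The three-blocker cocktail can push it up severalfold and worsen death through ASIC1a, so buying the right isomer solves only part of the problem.

Fourth, I will redo the recordings with steps from pH 7.4 to 7.0, leaving more than a minute between them, and verify that ASIC blockade abolishes the response. CNQX needs its own test with those steps, with and without glutamate, preferably in a line expressing ASIC1a but no glutamate receptors. A check at pH 6.0 would falsely reassure me because the peak is saturated.

Finally, I will run the two isomers separately in the death assay. The evidence for all this is narrow, and cancellation of protection by L-AP5 is still an inference that I should test before offering it as the explanation.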